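A structural biologist who sees antibody fragments attached only to loose pieces of HIV's envelope protein will naturally suppose that they broke it. More probably, their landing site is covered in the closed, intact protein, since a more open version can be seen whole with fragments attached. The general point is that a molecule's surroundings can decide whether a probe finds it.

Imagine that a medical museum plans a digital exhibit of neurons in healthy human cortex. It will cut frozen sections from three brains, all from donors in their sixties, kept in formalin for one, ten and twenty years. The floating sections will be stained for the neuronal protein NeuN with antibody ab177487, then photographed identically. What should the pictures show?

Again everything hangs on one landing site, in surroundings that differ between specimens. Formalin ties proteins together, and those ties may screen NeuN much as neighbouring subunits seem to screen the viral site. The newest brain should look crowded, while the other two may look almost deserted despite being full of neurons.

The museum cannot redesign its protein, but it can change antibodies. Its present choice can fail after five years of fixation, whereas ab104224, equally a monoclonal, can work after twenty with some fading. Results elsewhere are mixed, so a trial comes first. Stain spare sections from the oldest and newest brains with ab104224 at 1:5,000, and look for neurons in every layer before processing the rest.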